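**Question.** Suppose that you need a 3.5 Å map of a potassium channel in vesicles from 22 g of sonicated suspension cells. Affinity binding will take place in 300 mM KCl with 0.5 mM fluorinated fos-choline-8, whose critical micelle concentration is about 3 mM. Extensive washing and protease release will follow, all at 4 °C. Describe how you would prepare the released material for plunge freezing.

**Model answer.** The surfactant might seem likely to dissolve the membranes, but it is well below the concentration at which it forms micelles.

More important is that the last operation adds a reagent and collects whatever comes loose. Washing beforehand cannot ensure that such a mixture is clean, and small bystanders probably contribute noise to an image without appearing as particles. Protease, residual cell proteins and fragments would surround these vesicles in the ice. Alignment could stall well short of 3.5 Å, wasting both preparation and microscope time.

I would therefore add size-exclusion chromatography and freeze the void peak. Running in the void is useful, because it separates vesicles from everything that enters the beads. Contrast and distribution can improve markedly, though the evidence is limited to one channel. A spin filter is an unreliable replacement, since it retains large contaminants too.

After concentrating to 0.5 ml and spinning at 10,000g for 2 minutes, I would load a Superose 6 Increase 10/300 equilibrated in elution buffer. I would pool the void, typically at 8.5–9 ml, bring it to about 30 µl, and immediately apply 2.5 µl per glow-discharged grid.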